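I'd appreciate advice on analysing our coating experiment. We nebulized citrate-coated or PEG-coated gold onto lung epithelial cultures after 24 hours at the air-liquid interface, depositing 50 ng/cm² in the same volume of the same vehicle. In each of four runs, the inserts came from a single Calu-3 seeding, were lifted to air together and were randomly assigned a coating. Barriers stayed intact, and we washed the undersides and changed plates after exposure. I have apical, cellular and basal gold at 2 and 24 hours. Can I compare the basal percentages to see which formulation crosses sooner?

Yes, you can compare them directly. Early differences become hard to interpret when the groups carry different depths of surface liquid before exposure, as separate cell lines can after a day in air. The deeper layer dilutes the dose and lengthens the route, which may look like sluggish transport. Your groups were randomized from one seeding, spent the same time in air and received equal liquid volumes. They have no systematic difference in starting depth, so you do not need a depth experiment.

Subtract blanks and calculate each insert's percentage as 100 × basal gold / deposited gold. Add up the three compartments to confirm that recovery is comparable for both coatings. Average replicate inserts within each run, then take the difference between coatings for that run. Report the mean of the four paired differences and its confidence interval at each time.

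The 2-hour result tells you which formulation gets through earlier, and the 24-hour result tells you whether the advantage lasts. You can attribute a clear difference to the formulation, for this line at this dose.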